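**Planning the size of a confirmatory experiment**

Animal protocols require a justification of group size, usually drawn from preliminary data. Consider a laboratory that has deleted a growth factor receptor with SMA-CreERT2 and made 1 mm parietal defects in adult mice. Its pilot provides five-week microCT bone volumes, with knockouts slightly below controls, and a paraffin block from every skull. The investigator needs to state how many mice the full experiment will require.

Choose the endpoint before calculating power. Around 60% of repair bone forms on the dural surface, where this driver scarcely acts. Halving the remainder lowers new bone by about 20%. If old bone fills 70% of the measured volume, the scan changes by only 6%. Powering on that difference can demand needlessly large groups.

Return to the blocks and stain sagittal sections through the defect center with hematoxylin and eosin. Using the cement line and collagen alignment, outline new bone above the outer cortex, beyond the cut edge and beneath the inner cortex. Cover 0.5 mm of flanking bone, or more if growth extends farther. Obtain one mean per site per mouse.

Designate as primary the sites labeled in injured reporters on the deletion tamoxifen schedule, normally the outer surface and edge. Dural bone provides an internal comparison.

For each primary site, mice per group ≈ 16 × (SD/difference)² gives 80% power at a two-sided 5% level. Use the smallest difference worth detecting and take the larger answer. Small pilots estimate SD poorly, so allow a margin, and increase it if correcting for two tests.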